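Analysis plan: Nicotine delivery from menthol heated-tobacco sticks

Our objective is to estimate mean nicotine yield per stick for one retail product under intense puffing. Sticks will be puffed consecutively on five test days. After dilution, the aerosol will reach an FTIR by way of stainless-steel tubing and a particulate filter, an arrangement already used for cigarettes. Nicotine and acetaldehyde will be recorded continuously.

The primary estimate will average run means from the earliest sticks following line cleaning and filter replacement. None will be dropped as conditioning, because accumulating deposits can increasingly suppress and delay nicotine, even where cigarette readings are stable.

Inclusion will end before the first stick whose nicotine-to-acetaldehyde peak lag grows by more than one measurement interval, or whose yield falls by more than two standard deviations of replicate first sticks. These thresholds are unvalidated, so a twelve-stick pilot will locate any drift, and we will check that cleaning reverses it.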